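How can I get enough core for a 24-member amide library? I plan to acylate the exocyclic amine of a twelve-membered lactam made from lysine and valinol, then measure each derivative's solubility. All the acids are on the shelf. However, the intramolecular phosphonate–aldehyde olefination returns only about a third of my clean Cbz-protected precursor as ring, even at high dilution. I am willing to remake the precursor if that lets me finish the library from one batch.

Most people would first try folding the chain by putting 2,4-dimethoxybenzyl (Dmb) on the central amide. That can abolish cyclization, probably because it crowds the neighboring aldehyde. Put Dmb on the lysine ε-nitrogen instead. Reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde and NaBH₃CN, and phosphonoacetylate afterward. Then couple valinol, oxidize and cyclize. Expect roughly four-fifths to close, but confirm that on a small portion before budgeting the library. Finally, 9:1 TFA/thioanisole at 50 °C for four hours strips Dmb and Cbz, leaving the amine ready for your acids.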